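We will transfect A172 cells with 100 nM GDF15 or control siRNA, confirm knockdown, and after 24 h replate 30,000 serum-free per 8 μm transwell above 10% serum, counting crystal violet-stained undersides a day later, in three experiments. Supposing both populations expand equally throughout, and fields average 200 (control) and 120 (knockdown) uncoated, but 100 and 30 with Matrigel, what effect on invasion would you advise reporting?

To appear beneath a Matrigel-coated filter, a cell has to both get through the matrix and migrate through a pore, so your uncoated wells provide the reference for how much of the drop reflects general movement. Uncoated counts fall from 200 to 120, a 40% reduction, while Matrigel counts fall from 100 to 30, a 70% reduction. If the migration defect were the whole explanation, you would expect 60 knockdown cells per Matrigel field. You have half that number.

One possible concern is that knockdown or 100 nM siRNA leaves fewer cells available to cross. However, you replate equal numbers, use a matched control siRNA and are supposing equal expansion. Any general difference in cell number would also affect both filter types and largely cancel in the ratio.

Another is that the uncoated controls might approach a plateau within a day, understating the migration defect and exaggerating the part specific to invasion. To explain the whole result, they would have to be reading 200 when unrestricted migration would give 400, with the knockdown count unaffected. That requires substantial depletion of the upper chamber or crowding underneath, and nothing you describe indicates either.

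I would report that GDF15 knockdown reduced migration-normalised invasion by 50%. Control cells give 100/200, or 50% invasion, and knockdown cells give 30/120, or 25%, for a relative invasion index of 0.5. Calculate that index within each of your three experiments, and show the 40% reduction in migration and the raw 70% reduction in Matrigel crossing alongside it, making clear that the 70% includes the migration defect.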